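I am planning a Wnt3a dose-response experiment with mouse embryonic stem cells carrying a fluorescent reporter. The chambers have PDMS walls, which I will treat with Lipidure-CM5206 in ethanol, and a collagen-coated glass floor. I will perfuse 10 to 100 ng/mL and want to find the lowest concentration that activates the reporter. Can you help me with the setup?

Measure how much Wnt3a gets through the device before trusting any dose. Collagen-coated glass adsorbs Wnt3a, and polymer on the walls does nothing for that floor. Losses could make your cells seem less sensitive than they are.

Change the wall treatment too, since PDMS coated from ethanol can go on binding albumin. Applying 0.5 wt% Lipidure-CM5206 in 1:9 (v/v) absolute ethanol/chloroform lowers that binding, and the effect survives several cycles of fixing, ethanol washing and heat sterilising. Use a fume hood, and try a short exposure on a spare chamber because chloroform swells PDMS. Dry fully and autoclave for 20 min at 120 °C before adding collagen.

That benefit applies to albumin at 0.23 mg/mL. Whether it carries over to a growth factor thousands of times more dilute is unknown. Perfuse each dose through a finished, cell-free chamber, using your intended medium and flow rate, and assay inlet and outlet samples over time.

Use the mixed solvent, and quote a threshold as a delivered concentration only where outlet recovery supports it.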